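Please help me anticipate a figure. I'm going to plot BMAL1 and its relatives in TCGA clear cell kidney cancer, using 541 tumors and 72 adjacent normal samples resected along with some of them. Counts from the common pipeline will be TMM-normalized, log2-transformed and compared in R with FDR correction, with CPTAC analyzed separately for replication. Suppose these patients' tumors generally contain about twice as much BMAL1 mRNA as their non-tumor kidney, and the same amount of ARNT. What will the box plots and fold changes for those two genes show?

Let's imagine the figure came out wrong and work backwards. One suspect is the clock, since BMAL1 cycles daily and neither normalization nor FDR correction knows the collection time. To create or erase a twofold difference, we would need tumors and normals collected systematically hours apart. But each normal came out in the same operation as a tumor, and the remaining tumors presumably came from similar surgical hours. Timing should mostly widen our boxes, and we can check by analyzing the matched pairs alone.

The other suspect is TMM, which assumes that most genes do not shift together. A global change in RNA per cell would be invisible in both TCGA and CPTAC. Kidney tumors change many genes, but in both directions, and TMM trims the extremes. We might roughly expect an offset of a tenth or two of a log2 unit, whereas hiding BMAL1's rise would take a whole unit. Nothing given suggests that.

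So we should see the BMAL1 tumor box about one log2 unit above normal, a fold change near two, with a very small adjusted p-value and some overlap between the distributions. It may be listed as ARNTL. The ARNT boxes should sit at about the same height, with a fold change near one and a log2 fold change near zero. With this many samples, even a trivial ARNT offset could reach significance, so we should read its effect size. CPTAC RNA data should show the same pattern.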